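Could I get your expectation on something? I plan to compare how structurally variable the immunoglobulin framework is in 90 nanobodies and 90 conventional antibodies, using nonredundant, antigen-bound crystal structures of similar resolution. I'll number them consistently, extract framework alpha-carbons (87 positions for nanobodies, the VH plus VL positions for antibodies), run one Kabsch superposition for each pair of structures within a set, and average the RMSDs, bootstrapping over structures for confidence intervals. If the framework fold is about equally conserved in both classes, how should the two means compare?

The step I'd examine is the single Kabsch fit. For a nanobody, it measures differences within one domain. For an antibody, it measures differences within VH and VL plus differences in how they pack together, because one rigid transformation can't align both domains independently. Matching resolution, numbering consistently and bootstrapping would all leave that extra term untouched, so you could get a precise but misleading difference.

The term is large enough to matter. VH–VL orientation commonly differs by several degrees between antibodies, including antigen-bound ones. As a rough estimate, a 5–10 degree difference shared between the two domains, with atoms about 13 Å from the rotation axis, adds 0.6–1.1 Å of displacement. Combined in quadrature with an illustrative within-domain RMSD of 0.8 Å, that gives about 1.0–1.4 Å with no change in fold conservation.

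Having roughly twice as many atoms is much less of a concern in itself, since RMSD is averaged per atom and both fits have plenty of points.

I'd expect the antibody mean to be clearly higher, by roughly a few tenths of an ångström, even if the fold is equally conserved. To answer your question, superpose VH alone on the same 87 framework positions used for the nanobodies, where the means should then be similar. Fit VL separately, keeping kappa and lambda apart, and report VH–VL orientation as its own source of variability.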